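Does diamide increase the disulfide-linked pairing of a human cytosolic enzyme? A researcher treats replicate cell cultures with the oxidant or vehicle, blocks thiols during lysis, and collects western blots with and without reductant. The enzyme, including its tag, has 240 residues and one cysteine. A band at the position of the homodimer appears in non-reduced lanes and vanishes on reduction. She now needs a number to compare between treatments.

Begin with what a band records, which is whether a chain is attached to another. In cysteine-rich proteins, attachment can involve one bond or many, so uniformly oligomeric samples may conceal differences that only a reductant titration reveals. This enzyme has a single cysteine. Each dimer therefore contains exactly one disulfide, and no further crosslinking can hide within it. Because signal counts tagged chains, the bonded proportion is dimer/(monomer + dimer). She should compare that ratio across her non-reduced replicates as usual, with the reduced lanes confirming the disulfide linkage.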